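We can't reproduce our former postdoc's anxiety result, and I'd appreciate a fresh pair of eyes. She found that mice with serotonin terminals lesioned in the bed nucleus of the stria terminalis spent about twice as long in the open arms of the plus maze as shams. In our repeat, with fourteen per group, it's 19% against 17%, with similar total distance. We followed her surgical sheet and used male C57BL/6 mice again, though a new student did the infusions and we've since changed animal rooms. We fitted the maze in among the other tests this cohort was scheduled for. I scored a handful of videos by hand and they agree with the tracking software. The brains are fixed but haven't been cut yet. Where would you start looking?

Cut the brains first, because with a new surgeon a missed or weak lesion is my leading suspect.

1. Stain for SERT and map the tracks blind, alongside her sections if available. If fibers remain, check the student's placement with dye, cannula flow, and toxin preparation (fresh, cold, in ascorbate, dosed as free base).

2. Compare test order and time since surgery with her records. Earlier tests can alter open arm exploration, and long delays may allow regrowth. If you find fibers months after surgery, stain a few new lesions and shams at her testing interval before blaming the infusions. Repeat with the maze first, at her interval, in naive mice, since retesting is unreliable.

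3. Compare her sham values with yours. A shifted baseline suggests the room or handling, so match her open arm lux, testing time and habituation.

If good lesions under matched conditions still show nothing, the original effect may have been overestimated.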